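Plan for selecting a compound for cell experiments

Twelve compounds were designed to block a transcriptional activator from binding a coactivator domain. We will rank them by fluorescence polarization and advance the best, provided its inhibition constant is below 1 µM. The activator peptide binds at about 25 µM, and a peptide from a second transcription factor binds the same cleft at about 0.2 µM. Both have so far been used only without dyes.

We will label the second factor's peptide and leave the activator unlabeled. An activator tracer could prove insoluble, and half binding would require about 25 µM protein, so all potent compounds would look similarly weak.

After checking the tracer's solubility and Kd, we will set total protein to Kd plus half the tracer concentration. Unlabeled activator must drive polarization toward the free-tracer value before any ranking is accepted. Inhibition constants will come from full competitive equilibrium fits, and the chosen compound must also block the activator in a pull-down.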